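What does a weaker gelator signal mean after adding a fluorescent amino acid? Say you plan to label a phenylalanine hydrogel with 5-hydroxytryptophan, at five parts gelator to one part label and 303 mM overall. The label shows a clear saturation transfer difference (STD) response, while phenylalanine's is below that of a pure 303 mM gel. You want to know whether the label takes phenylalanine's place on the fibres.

**Diagnosis.** These spectra leave the question open. Amino acid additives depress phenylalanine STD in stiffened and unchanged gels as well as softened ones. The label may be building into the network without driving anything out.

**First action.** Replace the reference with a label-free gel at about 253 mM, the mixture's actual phenylalanine concentration, and age both alike. Fit each build-up to STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k. Measure dissolved phenylalanine against a coaxial standard with a 10-second recycle delay.

**Interpretation.**
- Agreement within about 10% means you can treat the drop as dilution or noise.
- A smaller slope with more phenylalanine in solution is a reason to test for softening.
- A smaller slope with no rise in solution argues against net displacement.

**Follow-up.** Record a carbon-13 cross-polarisation magic angle spinning spectrum of the wet gel. Broad label peaks, with STD near the gelator's, support incorporation. Check powder diffraction for separate label crystals, and obtain stiffness by rheology. Report displacement only if dissolved phenylalanine exceeds that in the 253 mM gel.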